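Dear student,

If you remove an ingredient and a signal disappears, was that ingredient responsible for all of it? Extracting lipids from preserved brain almost abolishes the MRI difference between grey and white matter. But extraction also expands the tissue and can carry off iron, so the obvious inference probably overrates lipids. An intervention can do more than its name says.

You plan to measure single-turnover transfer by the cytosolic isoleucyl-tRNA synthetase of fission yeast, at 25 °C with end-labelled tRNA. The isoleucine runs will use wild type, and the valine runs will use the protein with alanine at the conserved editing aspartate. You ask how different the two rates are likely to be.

Your “editing-deficient” protein is likewise named for just one consequence of a change. The mutation corresponds to extraction, lost editing to lost lipid, and any slowing of synthesis to swelling. Such slowing would exaggerate the enzyme's apparent preference for isoleucine.

Allow for anything from no change to fivefold slower from the mutation alone. Far as it is from the synthetic site, it slows transfer in *Streptomyces griseus* and steady-state charging in budding yeast, for reasons unknown. Transfer is spared in *E. coli*, but your orthologue needs its own test. Give the mutant isoleucine, and sample at three and forty wild-type half-lives. A background-corrected product ratio near 0.88 would indicate unchanged transfer, and 0.5 a threefold slowing. Set your times accordingly, and measure both amino acids with the mutant.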